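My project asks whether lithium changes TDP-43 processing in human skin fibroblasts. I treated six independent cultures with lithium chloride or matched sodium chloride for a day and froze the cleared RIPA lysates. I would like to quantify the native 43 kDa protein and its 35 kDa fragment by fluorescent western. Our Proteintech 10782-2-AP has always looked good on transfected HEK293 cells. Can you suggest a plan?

The antibody matters most here, and I would begin with Abcam ab57105. Success in transfected cells says little about detecting a scarce native fragment. Your polyclonal can miss it even though the immunogen overlaps it. Lithium inhibits GSK3, and inhibiting that kinase can cut the fragment by more than half with little change at 43 kDa, so you risk a false negative.

Reports vary among labs, and the preference may not carry over to fibroblasts. Run both antibodies on spare control lysate, and look for a fragment strong enough to measure after a drop of that size.

Use a 4–12% gel, wet transfer to PVDF, ab57105 at 1:1,000 overnight at 4°C, and a near-infrared anti-mouse secondary. You will probably need an overexposed view to find the fragment, but quantify each band where its raw signal is unsaturated and free of spillover. Subtract local background, then express full-length/loading control, fragment/loading control and fragment/full-length relative to sodium chloride. Describe any decrease as less soluble fragment, since this blot alone cannot establish reduced cleavage.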